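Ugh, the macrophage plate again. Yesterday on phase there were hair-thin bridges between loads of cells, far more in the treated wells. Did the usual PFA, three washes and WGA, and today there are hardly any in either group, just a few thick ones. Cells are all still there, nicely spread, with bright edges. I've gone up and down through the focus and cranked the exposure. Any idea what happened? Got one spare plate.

Most likely the fixation and washes broke them. Those sound like tunnelling nanotubes, which hang above the plastic and snap easily, leaving just the thick ones. Bright cell edges suggest the WGA worked. Don't fix the spare until you have your data from it live.

1. Carry it gently, keep it at 37°C, and photograph 10 to 20 random fields per well on phase at your original treatment time if possible. That alone can give you the comparison.
2. If you need contrast, add fluorescent WGA to one well at 1 to 2 µg/ml for 10 minutes and image promptly without washing. Keep the light low, as it can break tubes too.
3. Take short z-stacks and score the percentage of connected cells blind. Bridges above the substrate are likelier to be nanotubes than retraction fibres.
4. If you need fixed cells, test one well by slowly adding an equal volume of warm 8% PFA with 0.2% glutaraldehyde to the medium. Leave it for 15 to 20 minutes, wash once without draining, and image in PBS. Glutaraldehyde adds autofluorescence, so far-red WGA is preferable.

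Photograph the same field before fixing, after fixing and after washing to see which step does the damage. If they vanish even before handling, they may be transient, so repeat with a live time course.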